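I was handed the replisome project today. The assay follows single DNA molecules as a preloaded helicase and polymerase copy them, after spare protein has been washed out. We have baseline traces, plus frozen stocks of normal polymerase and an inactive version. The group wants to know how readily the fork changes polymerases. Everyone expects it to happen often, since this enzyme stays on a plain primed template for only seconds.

My first instinct is to add the dead enzyme and convert the shortening into an exchange rate. But that lifetime was measured without helicase, which might hold the polymerase far longer. I would also be assuming that dead enzyme only competes. If it binds the helicase and keeps it on DNA, my runs could grow.

So the essential thing is three conditions side by side: nothing added, active enzyme, and equally concentrated dead enzyme. I must check that the mutant lacks exonuclease activity too. If dead gives shorter runs than active, I will suspect exchange. If both lengthen runs alike, I will suspect stabilization and see whether dead enzyme extends unwinding by the helicase alone.

I also need to keep eviction distinct from filling an empty site, since only eviction can cut a washed run short. Restarts with only dead enzyme in solution would tell me the original stayed through a pause. Loading dead enzyme first and failing to rescue it with active enzyme would further argue against exchange.

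Before believing any small gain, I will measure the noise on inactive tethers.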